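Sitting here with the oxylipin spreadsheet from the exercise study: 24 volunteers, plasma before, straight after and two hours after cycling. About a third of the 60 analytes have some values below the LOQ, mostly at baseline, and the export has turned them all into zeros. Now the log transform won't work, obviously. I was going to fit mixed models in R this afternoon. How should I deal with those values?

Treat them as left-censored, meaning known only to lie below the LOQ. Because they cluster at baseline, dropping them would understate the exercise response, while adding an arbitrary constant distorts the fold changes.

First, flag the zeros, check that none are failed injections, and get each analyte's LOQ in the same units as your data. Ask for a fresh export too, since estimates for real peaks below the LOQ are usually better than substitutes.

- For complete analytes, fit the log values with lmer as planned.
- With up to about half censored, set the flagged values to the LOQ and add a column, cens, containing "left" or "none". In brms, fit `brm(log(conc) | cens(cens) ~ time + (1 | id), data = d)`, with time as a factor. Reuse it through `update()` with `newdata` to avoid recompiling.
- With more than half censored, or a nearly empty baseline, report the proportion quantifiable at each time and use an exact McNemar test, since fold changes will be unreliable.

For a quick pass this afternoon, LOQ/2 is reasonable where only about 10% or less is censored. Check that the conclusions survive using the LOQ instead. If you want p-values throughout for Benjamini-Hochberg correction, GLMMadaptive fits censored mixed models with its `censored.normal()` family.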